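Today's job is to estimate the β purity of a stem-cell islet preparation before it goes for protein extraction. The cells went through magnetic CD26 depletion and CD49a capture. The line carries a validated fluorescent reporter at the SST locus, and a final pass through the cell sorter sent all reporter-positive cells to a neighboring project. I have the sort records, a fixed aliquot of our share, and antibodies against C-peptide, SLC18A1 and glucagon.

My usual check pairs C-peptide with SLC18A1, and its weakness is that it cannot identify δ cells. That matters when the CD49a-bound material goes straight into an assay. Somatostatin-producing cells can be retained with the β cells, and their proteins then get credited to the wrong cell type. Experience with this differs between labs, so I would check such a sample by pairing C-peptide with somatostatin.

Our cells had a further step, however. Everything expressing the SST reporter went into someone else's tube, including any δ cells the beads had retained. A glance at the sort records will let me confirm that the separation was clean. I have no reason to spend my second antibody on a population that has already been removed.

I will therefore plate sparsely, stain for C-peptide and SLC18A1 with DAPI, and score several hundred cells. C-peptide-positive cells divided by all nuclei will be my estimate of β purity, while SLC18A1 will reveal enterochromaffin cells. If many cells lack both markers, I will stain another well for glucagon.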